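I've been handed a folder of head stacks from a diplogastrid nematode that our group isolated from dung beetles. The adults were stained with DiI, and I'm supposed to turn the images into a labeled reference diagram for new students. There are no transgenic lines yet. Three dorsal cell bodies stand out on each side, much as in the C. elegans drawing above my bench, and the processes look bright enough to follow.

I can't borrow the drawing's names just because I count three. Homologs can gain or lose dye uptake while the pattern survives. The *C. elegans* trio is ASK, ADL, ASI, yet the *Pristionchus pacificus* trio is probably ADF, ASK, ADL, led by a cell with two cilia on a bulb. My species might match neither.

I'll trace axons first, seeking ADL's route outside the amphid commissure and its fork at the nerve ring. Then I'll assess its neighbors by position, endings and separate DiO staining, leaving unsupported cells numbered.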